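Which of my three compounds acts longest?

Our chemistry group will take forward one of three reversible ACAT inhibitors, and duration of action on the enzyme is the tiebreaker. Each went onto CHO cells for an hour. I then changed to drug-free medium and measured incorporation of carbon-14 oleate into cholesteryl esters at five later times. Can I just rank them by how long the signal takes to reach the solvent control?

That ranking would tend to understate durations and could put the compounds in the wrong order. Blocking ACAT lets cholesterol pile up beside it, so partly recovered enzyme can match control labeling and then exceed it.

Repeat the washout with cholesterol held in fixed excess:

1. At each time, lyse treated and identically washed control wells in buffer containing 2.5% CHAPS and 1 M KCl.
2. Mix 10 µL into 100 µL micelles made of 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. Leave on ice for five minutes.
3. React with about 10 nmol albumin-bound radiolabeled oleoyl-CoA for ten minutes at 37°C, staying within the linear range.
4. Extract, isolate cholesteryl ester by TLC, and express blank-corrected counts per mg protein relative to the matching control.

Rank by the time needed to regain half the lost activity. First confirm that each compound shows dose-dependent inhibition in lysates of unwashed cells, since dilution could mask it. Include late harvests, because tight-binding, hydrophobic inhibitors may outlast eight hours of washing.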